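When an incidental trait feeds into a score, groups that differ in that trait seem to differ in the property being studied.

Gene delivery, for instance, is often judged by the percentage of cells that glow. A vector encoding a brighter protein can win without delivering more DNA, probably because fewer weakly expressing cells are lost in the natural background glow.

Similarly, yeast that add little volume before committing to division seem to lack a brake on division. Yet added volume reflects growth rate as well as waiting time, so slow growers are flagged even when they wait normally.

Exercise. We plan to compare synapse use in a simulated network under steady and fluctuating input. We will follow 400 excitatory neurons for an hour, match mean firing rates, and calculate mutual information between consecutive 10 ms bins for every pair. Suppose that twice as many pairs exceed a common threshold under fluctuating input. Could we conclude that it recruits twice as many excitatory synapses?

Solution. Synapse use corresponds to delivery or waiting time, and anticorrelation to brightness or growth rate. Mutual information increases when one cell's spike predicts another's silence. Even among excitatory neurons, many leading pairs can be of this kind, mostly without synapses. An input that makes groups alternate could therefore exaggerate recruitment, and the conclusion does not follow.

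Plot score against lagged correlation for each input, and report each tail's negative fraction. Keep the positive pairs, remove background coordination, and compare counts at equal precision against the known wiring. If spikes are precisely timed and delays differ, a fixed lag can give true synapses negative signs. In that case, begin with a lag scan in roughly 1 ms bins and sign each pair at its cross-correlation peak, verifying this untested combination in separate simulations.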